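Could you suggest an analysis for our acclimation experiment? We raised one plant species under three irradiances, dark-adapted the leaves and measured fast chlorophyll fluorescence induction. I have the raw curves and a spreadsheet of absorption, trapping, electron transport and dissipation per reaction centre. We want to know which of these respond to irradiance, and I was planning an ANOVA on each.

Run each ANOVA twice, on the exported fluxes and on those fluxes multiplied by 1 + C. Irradiance can alter excitation transfer between photosystems, which depresses calculated fluxes unequally and can create or invert an effect.

For every curve, read F50, F100 and F300 (times in µs), FJ (2 ms) and the peak Fm.

1. Find the observed rise, W = (F100 − F50)/(FJ − F50).
2. Predict it without transfer: WE = 1 − [(FJ − F300)/(FJ − F50)]^0.2.
3. Compute C = (WE − W)/[VJ W (1 − WE)], where VJ = (FJ − F50)/(Fm − F50).

Present both analyses and flag disagreements as model-dependent, because the cause of this curvature is still debated.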